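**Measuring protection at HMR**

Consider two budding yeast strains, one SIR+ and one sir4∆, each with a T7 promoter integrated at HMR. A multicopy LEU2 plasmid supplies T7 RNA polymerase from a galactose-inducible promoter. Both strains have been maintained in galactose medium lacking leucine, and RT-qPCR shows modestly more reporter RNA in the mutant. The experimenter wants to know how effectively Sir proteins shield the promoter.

A quick reading would call the shielding weak, and could understate it by nearly two orders of magnitude. Silenced chromatin resists T7 polymerase strongly at first but leaks under prolonged exposure. Expect repression of a hundredfold or more soon after induction, and only a few-fold in cells maintained on galactose. Abundant polymerase may exploit brief openings over successive generations, although this explanation is unproven. The essential precaution is to control when exposure begins.

1. Start from stocks kept off galactose, including on plates.
2. Grow three independent overnight cultures per strain at 30°C in selective medium with 2% raffinose. Avoid glucose, which delays induction.
3. Dilute to OD600 0.15 in the same medium, grow to 0.7, and remove an uninduced sample.
4. Add prewarmed 20% galactose to a final 2%.
5. Harvest at 0.5, 1, 2, 4 and 8 hours, holding OD600 at 0.7–0.8 with warm galactose medium. Promptly snap-freeze separate RNA and protein pellets, and store them at −80°C.
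6. Reverse-transcribe total RNA with random primers, since T7 transcripts appear only partly polyadenylated. Quantify the reporter and a control transcript by qPCR.
7. For each time, calculate fold repression = (reporter/control in sir4∆) ÷ (reporter/control in SIR+).

Two hours is usually the appropriate comparison. Confirm in a pilot that the mutant signal is then strong while SIR+ remains near baseline, because other constructs may need different timing. Always state the time with the ratio.

Three checks support the result. Immunoblots at every time exclude unequal polymerase induction. Strains lacking polymerase reveal the background transcription of derepressed HMR. Serial dilution of sir4∆ RNA establishes the detection limit, below which a SIR+ signal gives only a lower bound on repression. Even with these checks, the assay cannot distinguish blocked binding from inhibition after binding.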